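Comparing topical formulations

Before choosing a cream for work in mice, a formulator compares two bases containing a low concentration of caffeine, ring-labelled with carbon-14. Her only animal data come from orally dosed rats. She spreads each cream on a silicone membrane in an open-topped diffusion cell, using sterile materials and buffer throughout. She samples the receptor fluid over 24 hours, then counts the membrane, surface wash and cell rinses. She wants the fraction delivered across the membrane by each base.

Summing recovered radioactivity works provided that no important fraction escapes collection. In living animals, metabolism can turn even ring carbon into exhaled CO₂. Negligible exhalation in rats does not exclude this in mice, and oral results do not limit the loss after a dermal dose, so each new species and route needs expired-air traps.

This system consists of silicone and sterile buffer. Nothing in it metabolizes caffeine, which is stable and does not evaporate appreciably under these conditions. The ordinary calculation applies, and the cells need no gas collection.

Multiply the final receptor concentration by the receptor volume. Add the activity withdrawn in earlier samples and that in the receptor rinse, then divide by the activity applied. Report the membrane content separately, and treat the surface wash and donor rinse as undelivered. Confirm that all compartments together give 90–110% of the dose, and compare the bases across replicate cells. Exhaled label becomes a concern only when the chosen cream goes onto live mice.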